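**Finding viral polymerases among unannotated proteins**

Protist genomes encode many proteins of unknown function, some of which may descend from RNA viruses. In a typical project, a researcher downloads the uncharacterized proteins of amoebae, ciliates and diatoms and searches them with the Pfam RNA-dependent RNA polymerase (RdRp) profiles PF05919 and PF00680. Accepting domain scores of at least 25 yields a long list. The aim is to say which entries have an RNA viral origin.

Keep only proteins that fit an RdRp profile better than a reverse transcriptase (RT) profile. Both Pfam source alignments have contained RT relatives, so raising the threshold cannot reliably remove them.

Divide each alignment phylogenetically, identifying the RdRp and RT branches through proteins of known function. Build a model from each group and score every entry against both. Advance those with higher RdRp bit scores to validation, leaving close calls undecided. A permissive list may shrink about tenfold, but that estimate rests on little evidence, so measure your own loss, including among top hits.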